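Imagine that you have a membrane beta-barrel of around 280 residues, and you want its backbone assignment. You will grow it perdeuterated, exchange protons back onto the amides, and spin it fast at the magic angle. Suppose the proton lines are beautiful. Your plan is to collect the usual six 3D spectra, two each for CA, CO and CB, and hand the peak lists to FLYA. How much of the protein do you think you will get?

Expect about a quarter. Yes, even with those lines. The six spectra do well on stretches with distinctive or well-dispersed shifts, but they can leave most of a chain this long without a confident assignment.

So here is what I want you to remember. Plan for one more pair of experiments. You can take the four-dimensional pair, (H)COCANH with (H)(CO)CACONH, or the three-dimensional pair that connects neighboring nitrogens, (H)N(CO)(CA)NH with (H)N(CA)(CO)NH. Either takes you to about half. Keep adding spectra after that, and you gain only another five to ten percent of the sequence. With a dozen or so, and extension by hand, you can get near two thirds.

We don't know how closely every barrel follows those numbers, so when the schedule allows, run the first six through FLYA before you decide. Describe the experiments in a custom library. Allow 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. Ask for ten runs, with a population of 50 and 15,000 iterations. Accept a shift when at least eight runs agree, and count a stretch only if it has two or more residues with at least two backbone atoms assigned in each. Then confirm those stretches in the spectra, because the program can be consistently wrong.

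If you have what you need, stop. Otherwise, look at the gaps. Does a peak have several possible neighbors? Add a pair. Are the linking peaks feeble or missing? Try for better sensitivity first, perhaps with more scans on your weakest spectra. Are many signals absent even from (H)CANH? Then look into motion, back-exchange and the quality of your sample.

And if you have to book the magnet before you can see any of this, book the six plus one complete pair.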